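Cell biologists test tolerance of DNA damage by giving a drug and measuring how fast DNA is then copied. With illudin S, an immediate measurement can pass a vulnerable mutant as nearly normal. The slowdown takes hours, probably because the drug must be converted to its reactive form. In general, seeing nothing means little until the slowest plausible response is due.

**Exercise**

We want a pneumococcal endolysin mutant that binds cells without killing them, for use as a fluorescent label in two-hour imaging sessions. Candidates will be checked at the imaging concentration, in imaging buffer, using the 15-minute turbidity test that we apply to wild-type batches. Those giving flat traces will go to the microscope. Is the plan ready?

**Solution**

No. It certifies that something won't happen after watching only as long as the fastest case requires, so delayed responders will slip through.

The flat trace matches the reassuring early DNA measurement, and the "harmless" label matches the "tolerant" cells. A candidate could pass and then burst the cells during imaging. Unlike the drug assay, this test needs continuous observation, because we must learn when lysis begins.

An impaired endolysin can lag for more than an hour, lyse rapidly, and kill about as well as wild type by three hours. Record each candidate for at least that long, reading every minute beside enzyme-free cells. For any that lyse, report lag and maximal rate separately. Count viable cells at one and three hours, and accept only candidates whose turbidity and survival both track the time-matched controls.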